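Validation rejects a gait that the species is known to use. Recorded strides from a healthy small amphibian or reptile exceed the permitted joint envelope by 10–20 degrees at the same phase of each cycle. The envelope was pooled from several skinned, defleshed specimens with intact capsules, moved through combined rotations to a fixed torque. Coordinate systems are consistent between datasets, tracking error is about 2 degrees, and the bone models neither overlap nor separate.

Keep the gait and treat the cadaver limits as soft. A repeatable 10–20 degree excess is well beyond your tracking error, and ordinary walking can exceed an envelope from a few carefully measured cadavers. Individuals differ, and a fixed torque on an unloaded joint needn't reproduce what happens in life.

Leave out each specimen in turn and measure how far it exceeds the rest. If that rivals your excess, individual variation could explain it, though this won't reveal undersampling shared by all of them.

The phase hints at where else to look. An excess in loaded stance suggests the cutoff is below the torque the animal applies, or that compression seats the joint differently. An excess in swing points more towards undersampling, because even combined manipulations easily miss corners of pose space. Other possibilities are capsules stiffened by drying, normally independent bones fixed together, or specimens differing in age or size from the live animal.

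The quickest direct test is to take one fresh, moist specimen and guide it into the offending pose while recording torque. If it gets there below the cutoff, you probably missed that region and should sample it more densely. If it needs more, step up to two and four times the cutoff, with and without compression of roughly body weight, and set the limit where the curve flattens. Repeat a baseline pose afterwards to check for damage. Also check that a tight alpha shape hasn't carved away a valid region.

Without more specimens, add the live poses to the envelope and validate on strides from another animal. For species lacking live data, no fixed tolerance applies, so scale penalties to specimen variation and report results with measured and widened limits. Reserve outright rejection for bone overlap, disarticulation or poses far beyond plausible variation.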